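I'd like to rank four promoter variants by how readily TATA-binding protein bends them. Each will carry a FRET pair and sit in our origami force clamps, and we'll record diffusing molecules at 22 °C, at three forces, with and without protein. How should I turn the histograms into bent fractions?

Notice that your protein will meet a carrier as well as its target. Any signal that needs protein and carrier together is missing from the blank, so it passes for a response of the target.

With this protein on origami, expect extra density around E = 0.4–0.5, of unknown cause. Counting it as bent would flatter your weakest promoters most and squeeze the ranking together.

Before choosing a fit, measure each labelled variant as a free duplex, with and without protein, matching buffer, concentrations and burst selection. That locates the true unbent and bent peaks. Add a zero-force origami with its spring cut. If the middle density is absent from the duplexes but persists across the origami variants and forces, fit the protein histograms with three Gaussians, fixing the middle one's area. Then calculate f = A_bent/(A_bent + A_unbent). If it appears on a duplex or follows force, investigate it and don't fix its area.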